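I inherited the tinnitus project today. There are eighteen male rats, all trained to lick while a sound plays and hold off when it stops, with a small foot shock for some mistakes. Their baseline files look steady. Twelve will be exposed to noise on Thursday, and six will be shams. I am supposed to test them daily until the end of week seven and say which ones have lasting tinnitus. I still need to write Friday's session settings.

My instinct is to disable the shock, lest they learn to treat ringing as silence. But then stopping would fade in everyone, and even my shams would pass their baseline cutoff. Tinnitus-like licking can withstand light punishment.

So I will carry over the final training settings for all eighteen: the same just-effective current, lasting one second, on at most half of silent licks, never in the first two seconds, capped at two per preceding band and ten per session. I will plot shams weekly to check stability, remembering that apparent recovery could still be relearning.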